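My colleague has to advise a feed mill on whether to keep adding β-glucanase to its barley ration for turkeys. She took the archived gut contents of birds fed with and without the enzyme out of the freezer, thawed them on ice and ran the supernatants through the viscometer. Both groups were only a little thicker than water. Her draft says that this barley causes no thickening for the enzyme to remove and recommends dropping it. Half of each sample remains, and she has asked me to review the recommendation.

Remeasure both groups with and without 10 minutes of heating at 80°C before advising the mill. Frozen storage can hide nearly all the viscosity due to barley β-glucan, probably by aggregating it. Intact polymer and enzyme-degraded polymer could then give the same watery reading, so the present data cannot show that the enzyme is unnecessary.

She should thaw and mix the remaining material, keep back some whole digesta, and centrifuge the rest at 12,000 × g for 10 minutes. Each supernatant is then split. One part is sealed, heated, mixed and cooled, and the other is left unheated. Both need the same measurement temperature and shear rate, with a cone that accommodates values over a hundred times higher.

Her report should show both sets and estimate the enzyme's effect as heated viscosity with enzyme minus heated viscosity without it. Heating only one group would bias the answer, since even background viscosity can double. A gamma model with a log link suits the likely spread.

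Before the full run, she should try heating some reserved digesta ahead of centrifugation, then adopt one order throughout. Aggregates might be lost in the pellet, although heating whole contents might release β-glucan that was never in solution. Lichenase added to a heated, cooled aliquot should remove most of any thickening caused by β-glucan. These checks are reasoned precautions that have yet to be validated.

If the enzyme-free samples become much thicker than the others, her argument for dropping the additive fails. If both stay thin under either order, it gains support. However, evidence for the heating procedure is sparse, and recovered thickening may differ from viscosity in a living turkey. She should confirm the result on fresh, unheated contents and weigh it alongside bird performance and cost.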